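Repeats cannot warn you about anything they all have in common. People comparing protein simulation models can get tight error bars by rerunning one protein, yet find the ranking changes with another protein or another structural measure. Their precision describes only the test they happened to choose. With that in mind, I turn to your plan.

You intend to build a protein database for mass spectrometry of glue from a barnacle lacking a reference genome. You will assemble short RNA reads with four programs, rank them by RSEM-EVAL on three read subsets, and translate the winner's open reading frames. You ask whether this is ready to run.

You vary the data but never the test, so consistency could merely reflect that test's tastes. Your subsets are the simulation reruns, and RSEM-EVAL is the lone structural measure. It tends to prize completeness, letting duplicates and misassemblies past its size penalty. Your database could fill with redundant or falsely joined proteins.

Please amend the plan, because this score may be choosing your winner for you. TransRate can order assemblers almost oppositely, though labs don't all find this, so run both on identical reads and see. Then count known proteins nearly covered by one contig, and duplicated BUSCO marker genes. Set aside fragmented or incomplete assemblies, even if TransRate likes them, and translate the least redundant of the comparably complete ones.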